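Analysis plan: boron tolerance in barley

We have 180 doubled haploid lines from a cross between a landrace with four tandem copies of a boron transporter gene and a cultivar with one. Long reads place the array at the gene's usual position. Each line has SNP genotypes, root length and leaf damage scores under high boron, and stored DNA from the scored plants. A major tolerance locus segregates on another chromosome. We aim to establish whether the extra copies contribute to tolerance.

The primary predictor will be each line's measured copy number. Arrays can shrink or expand while flanking SNPs stay unchanged, so a marker scan could miss a real dosage effect. How often this array changes is unknown.

1. We will count copies in every scored line by quantitative PCR against a single-copy reference.
2. We will plot counts by flanking haplotype and calculate f, the difference between class means divided by the parental difference of three. With a linear effect, a scan needs roughly 1/f² times as many lines.
3. We will tabulate counts against major-locus genotype and flag sparse combinations.
4. Separately for roots and leaves, we will fit trait = a + b × copies + c × genotype + d × copies × genotype, reporting each background's slope and confidence interval. Treating copies as categories will check for saturation.
5. We will repeat the fit among landrace-haplotype carriers to separate dosage from linked variants.

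Confirmation will use otherwise identical lines in the responsive background, including a single-copy line, with counts rechecked. We will call dosage unimportant only if these tests exclude an agronomically useful effect.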